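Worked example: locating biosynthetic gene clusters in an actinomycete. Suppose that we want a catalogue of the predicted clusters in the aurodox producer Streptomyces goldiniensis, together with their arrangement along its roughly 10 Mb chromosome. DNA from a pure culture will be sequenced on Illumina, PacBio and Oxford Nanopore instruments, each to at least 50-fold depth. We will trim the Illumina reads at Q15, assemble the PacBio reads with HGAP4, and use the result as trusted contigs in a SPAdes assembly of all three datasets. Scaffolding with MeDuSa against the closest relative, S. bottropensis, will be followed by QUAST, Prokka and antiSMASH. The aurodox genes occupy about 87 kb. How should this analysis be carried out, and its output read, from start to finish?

Could a misjoin place the aurodox genes beside unrelated clusters? That would require a repeat that the reads cannot bridge. Two independent long-read datasets at 50-fold depth should span most repeats, so false neighbours within a contig are unlikely. MeDuSa's joins are inferred from S. bottropensis, but remain visible as gaps.

Trim, assemble and scaffold as planned, confirm about 10 Mb in few contigs with QUAST, annotate with Prokka, and run antiSMASH. Identify aurodox by its similarity to the kirromycin cluster, remembering that antiSMASH merges close neighbours into one region. The result is a catalogue of probably 30 to 40 predicted clusters, reliably ordered within contigs and provisionally ordered across gaps.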